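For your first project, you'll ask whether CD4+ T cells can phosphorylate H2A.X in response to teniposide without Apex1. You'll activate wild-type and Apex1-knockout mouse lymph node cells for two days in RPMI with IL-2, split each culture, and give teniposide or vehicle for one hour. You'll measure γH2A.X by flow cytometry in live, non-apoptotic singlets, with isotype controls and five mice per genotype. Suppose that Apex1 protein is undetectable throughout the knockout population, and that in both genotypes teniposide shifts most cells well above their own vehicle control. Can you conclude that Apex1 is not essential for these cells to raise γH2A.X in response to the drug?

We're asking only whether the response can happen without Apex1, so we don't need equal responses in the two genotypes. We need cells that lack the protein and still raise γH2A.X.

Could cells that escaped deletion supply the signal? Apex1 is undetectable throughout the population and most cells shift, so a few escapers can't explain it. Two days of activation might select cells that compensate through other enzymes, but those would still be responding without Apex1. Replication stress could raise the knockout baseline, but we compare each culture with its own vehicle half.

Could the signal come from something other than the drug-induced damage response? Apoptotic DNA fragmentation produces strong γH2A.X, but we treat for only an hour and exclude dead and apoptotic cells. Singlet gating removes doublets, the isotypes address nonspecific staining, and an hour is too short for cell-cycle redistribution to move most of the population. The result also makes mechanistic sense, since teniposide traps topoisomerase II on DNA and the resulting breaks activate ATM and related kinases, with no obvious need for abasic-site cleavage. Five mice per genotype is ample for a large, consistent shift.

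That leaves the identity of the cells we count. Lymph node cultures also contain CD8 T cells and B cells, so we read the result within the CD4 gate, as our question implies. This is part of the ordinary staining panel and needs no separate experiment.

With that shift seen in the CD4+ cells, there is little risk in concluding that Apex1 is not essential for them to raise γH2A.X in response to teniposide under these conditions. We can go ahead as planned.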